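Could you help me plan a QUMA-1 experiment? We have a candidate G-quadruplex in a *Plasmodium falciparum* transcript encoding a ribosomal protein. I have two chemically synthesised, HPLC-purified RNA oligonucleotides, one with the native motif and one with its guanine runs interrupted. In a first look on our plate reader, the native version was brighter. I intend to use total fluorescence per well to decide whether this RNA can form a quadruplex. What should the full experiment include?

A hasty analysis might write off part of your signal as DNA because the motif comes from *P. falciparum*, and so understate the RNA response. That concern belongs to fixed parasites, where much of the QUMA-1 fluorescence appears nuclear and DNase-sensitive, and nuclease controls are needed before assigning it to RNA. Your oligonucleotides were chemically synthesised, so the wells contain neither a genome nor a DNA template. Total well fluorescence is the right readout, and you can proceed without digests.

1. Measure both RNA stocks by absorbance and bring them to the same molar concentration, using RNase-free reagents.
2. Prepare each RNA in two otherwise identical buffers, one with 150 mM potassium chloride and one with 150 mM lithium chloride. This comparison matters most, because potassium supports quadruplex folding far better than lithium does.
3. Heat all four preparations briefly and cool them slowly together, so that they share a folding history.
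4. Add the same concentration of QUMA-1 to every well, including an RNA-free blank for each buffer. Let the plate equilibrate in the dark.
5. Read all wells at one gain, checking that the brightest does not saturate the detector.
6. Subtract the matching blank from each reading. Compare native with disrupted RNA in each salt, and potassium with lithium for each RNA.
7. Repeat with independently folded preparations, and show the spread for all four conditions.

A quadruplex is supported if the native RNA is brightest in potassium and the signal falls both in lithium and when the motif is disrupted. Similar brightness in both salts would leave the case unproven.

Describe a positive result as a capacity to fold under these conditions. It does not tell you how much of the transcript is folded in a living parasite.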